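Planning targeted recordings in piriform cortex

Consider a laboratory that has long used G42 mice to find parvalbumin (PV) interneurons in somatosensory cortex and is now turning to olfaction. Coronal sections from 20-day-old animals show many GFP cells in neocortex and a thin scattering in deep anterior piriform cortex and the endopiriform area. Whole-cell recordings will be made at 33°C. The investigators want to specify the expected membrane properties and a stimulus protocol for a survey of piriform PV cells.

It is tempting to adopt the familiar values with wider margins. However, a transgene that labels a region sparsely may be selecting a different cell type there. Neocortical G42 cells are fast-spiking, at about 65 MΩ, with 0.4 ms spikes and maximum rates above 200 Hz. Piriform G42 cells are adapting neurons of about 450 MΩ, with 1.0 ms spikes and maximum rates near 70 Hz. No reasonable margin covers a sevenfold error in resistance, so the plan must establish identity.

1. Map the label against PV immunostaining or a PV-Cre reporter. Expect G42 cells to be roughly a quarter as dense as PV-Cre cells and concentrated at depth.

2. Scale the stimulus using ΔI = ΔV/R. A 4.5 mV deflection at 450 MΩ requires only 10 pA. Use 5–10 pA increments for passive properties and about 10 pA near rheobase. Sampling at 20 kHz is adequate for broad spikes, but fast-spiking controls need a higher rate.

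3. Record GFP cells in the neocortex of the same slices. If these fire normally, tissue damage and technique are unlikely explanations for slow piriform cells.

4. Record piriform PV-Cre cells as a benchmark. For every cell, tabulate resistance, time constant, rheobase, half-width, maximum rate, last/first interspike interval ratio, sag and interval variability. Standardize each property across all cells as z = (value − mean)/standard deviation, then cluster with Ward's method. G42 cells that form their own cluster should not represent the PV class.

5. Stain for PV, whose expression in piriform G42 cells is unconfirmed. Base the general survey on PV-Cre.

The reference values, especially density, rest on limited evidence from young mice and need checking in adults. Sparseness alone also proves nothing: the somatostatin reporter GIN is sparse in piriform cortex, yet its cells remain regular-spiking.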